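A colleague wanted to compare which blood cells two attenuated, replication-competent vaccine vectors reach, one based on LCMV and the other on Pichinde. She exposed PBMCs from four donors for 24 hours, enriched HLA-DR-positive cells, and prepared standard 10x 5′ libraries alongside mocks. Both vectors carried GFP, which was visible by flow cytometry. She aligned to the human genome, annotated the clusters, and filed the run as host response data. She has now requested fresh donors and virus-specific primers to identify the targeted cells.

The new experiment is premature, because her existing libraries probably hold the answer. It seems reasonable to expect oligo-dT to miss arenavirus RNAs, which lack poly(A) tails, but the ordinary 5′ kit detects both vectors readily. Her alignment simply gave those reads nowhere to map.

She should append each vector's NP, GP, L, Z and GFP coding sequences to the human reference as annotated genes and realign exposed and mock samples. Any vector count makes a cell positive. She can then tabulate the positive fraction by donor and cell type, reporting depth-normalized NP among positives as a separate measure of load.

At a multiplicity near one, she should expect around a third of monocytes, substantial signal in dendritic cells, and about one percent or less of lymphocytes. Mocks should be blank. Appreciable background in exposed lymphocytes or empty droplets would call for a higher threshold.

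The result will map vector RNA without proving productive infection. Custom primers become worthwhile only if signal remains poor after realignment despite the GFP fluorescence.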